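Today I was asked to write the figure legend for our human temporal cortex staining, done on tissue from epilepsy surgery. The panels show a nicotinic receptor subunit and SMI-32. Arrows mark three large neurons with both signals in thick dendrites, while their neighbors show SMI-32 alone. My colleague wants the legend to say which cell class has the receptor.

I am tempted by "putatively pyramidal," but even that is unearned. In macaques, SMI-32 also picks out some big multipolar cells, probably interneurons, and rare double-labeled cells could all be of that kind. The evidence is limited, so I must test it in human tissue myself.

I will inspect the full stacks for pyramidal somata with a dominant dendrite rising toward the pia, then run the same receptor stain against neurogranin on adjacent sections. I need both to agree before writing "pyramidal." Today's legend leaves their type undetermined.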